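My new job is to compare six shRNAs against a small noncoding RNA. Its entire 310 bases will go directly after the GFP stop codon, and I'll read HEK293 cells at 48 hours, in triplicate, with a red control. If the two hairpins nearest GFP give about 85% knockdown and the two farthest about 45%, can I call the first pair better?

The winners and losers would differ in position, so I should ask whether position feeds the score. Incidental traits can do that: wheat leaves can look wetter from below by infrared reflectance, probably because structure or composition affects the reading too.

The version that matters here needs a long insert. With 1.5–3 kb behind GFP, knockdown can be understated and remote sites tend to look weak, which is why such targets get divided into 400–650 bp pieces. But my whole target is shorter than one of those pieces. Even my farthest site is close to GFP.

I'll use the single reporter, include empty-vector and non-targeting controls, and normalise green to red. If the replicates agree and red stays steady, I'll rank the first pair higher and take them forward as the finalists.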